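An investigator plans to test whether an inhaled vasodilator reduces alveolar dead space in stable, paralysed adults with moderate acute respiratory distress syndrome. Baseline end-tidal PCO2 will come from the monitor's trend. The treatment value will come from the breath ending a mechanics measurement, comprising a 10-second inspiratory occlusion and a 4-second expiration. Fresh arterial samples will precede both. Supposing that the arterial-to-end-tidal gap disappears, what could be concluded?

Arterial PCO2 could drift between the stages, but each has its own blood sample, so that is accounted for. The weakness is that a deficit is being read as a structural property, while the time allowed for it to resolve differs between measurements. In a system of unequal compartments, extra time alone can let contents mingle and laggards empty. Any treatment given alongside then collects the credit.

Here the occlusion provides that time, and only the treated lung receives it. Alveolar gas probably mixes and moves towards venous PCO2, while closed units reopen and slow ones drain. The comparison is biased in the drug's favour, and an inert aerosol could appear to abolish dead space. Nothing about efficacy would follow.

A 10-second end-inspiratory hold followed by a 4-second expiration is itself enough to close the average gap in non-severe disease. On the limited evidence available, that first exhalation exceeds arterial PCO2 by 1–2 mm Hg, with an SD of about 3. The baseline gap therefore cannot be treated as a fixed dilution that only the drug could change. Compare ordinary breaths with ordinary breaths, at identical ventilator settings, and record them with their blood samples before any occlusion. If post-hold values are also wanted, perform the same manoeuvre at both stages and analyse them separately, as estimates of arterial PCO2.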